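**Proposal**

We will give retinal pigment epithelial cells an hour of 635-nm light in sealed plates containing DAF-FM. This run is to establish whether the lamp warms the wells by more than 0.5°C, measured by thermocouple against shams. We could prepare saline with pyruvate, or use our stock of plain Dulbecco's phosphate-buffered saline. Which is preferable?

**Review**

Evaporative cooling might be a concern, but the plates are sealed.

The cells would spend an hour unfed in the stock saline, and that can distort any outcome that depends on metabolism. Red light raises their nitric oxide signal about 15% with pyruvate, leaves it unchanged without substrate, and lowers it about 20% with succinate. Plain saline could therefore well erase their response.

Your outcome, however, is temperature. That depends on the lamp, the plate and the liquid volume. Pyruvate does not appreciably absorb red light, and a monolayer's metabolic heat is negligible, so fuel cannot change your answer. Use the stock saline at your normal volume and lamp distance, and compare the temperatures as proposed.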